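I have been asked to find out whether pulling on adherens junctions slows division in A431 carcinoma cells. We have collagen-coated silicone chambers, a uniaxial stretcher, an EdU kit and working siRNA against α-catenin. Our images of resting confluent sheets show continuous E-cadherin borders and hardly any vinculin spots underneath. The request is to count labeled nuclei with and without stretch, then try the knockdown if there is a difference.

The pull reaches the junctions through the collagen, so I will be loading matrix adhesions too. That can activate focal adhesion kinase (FAK), whose push toward proliferation could cancel a junctional brake. Sparse vinculin at rest cannot exclude this. I could get equal counts and leave the knockdown with nothing to abolish, so FAK has to be blocked from the first run, including in the knockdown.

1. I will set up vehicle, FAK inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA, each with static and stretched chambers side by side.
2. I will grow the cells at confluent density for about 40 hours in normal-calcium DMEM with 10% serum.
3. I will add PF-573228 two hours before stretch and leave it in throughout, treating static partners identically. Starting at 10 µM, I will find the lowest dose that blocks the FAK response while preserving attachment and measurable proliferation.
4. I will hold 20% stretch for six hours, then for two more with 10 µM EdU.
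5. I will stain parallel chambers for FAK phosphorylated at Tyr925, checking in the basal plane that stretch raises it and the drug prevents this.
6. I will calculate R, the stretched EdU-positive fraction divided by its static partner's, for every group in each of at least four independent experiments, and compare log R between groups.

Masking predicts R near one with vehicle, below one with inhibitor alone or with control siRNA, and near one again with inhibitor plus α-catenin siRNA. If neither FAK nor EdU moves, I will check that strain reaches the cells.

The evidence for cancellation is narrow, junctional force was not measured directly, and labs report mixed results. Junctional load even promotes growth in some epithelia. I will establish the direction in our cells and confirm it by blocking FAK a second way.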